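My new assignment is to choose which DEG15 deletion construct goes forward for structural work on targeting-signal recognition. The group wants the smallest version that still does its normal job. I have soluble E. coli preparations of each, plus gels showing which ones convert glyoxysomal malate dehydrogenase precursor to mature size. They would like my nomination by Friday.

Every gel uses malate dehydrogenase, whose junction even unrelated proteases can cut correctly. A deletion retaining only general proteolysis would look functional, and we could solve the wrong structure. I will nominate a construct only if it matures both thiolase and citrate synthase precursors, with clean buffer and inactive-enzyme controls. Even full-length bacterial DEG15 may fail despite calcium and calmodulin. If everything fails, I will compare peroxisome-targeted versions in deg15 knockout plants. The test remains unvalidated, so I want plant-derived dimer as my positive control.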